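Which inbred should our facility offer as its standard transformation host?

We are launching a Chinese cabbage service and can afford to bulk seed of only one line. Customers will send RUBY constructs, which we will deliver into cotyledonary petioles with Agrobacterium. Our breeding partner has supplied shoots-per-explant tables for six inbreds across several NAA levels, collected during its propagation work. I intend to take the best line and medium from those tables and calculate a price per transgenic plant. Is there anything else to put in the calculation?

A price based on those tables would probably be too low, and you might bulk the wrong line. They describe uninfected tissue. Even a vigorous regenerator can lose around half its shoots to infection, and its best NAA level can rise. Use the tables to make a shortlist, then compare the candidates under service conditions.

1. Raise each line from sterilised seed on 50 µM tenoxicam, alongside a solvent control. Confine the compound to germination. Given then, it can increase shoots after infection by something like two fifths, whereas putting it in the co-cultivation or induction plates buys you nothing.
2. Detach the cotyledons and touch their petioles into an OD600 0.2 suspension for about two seconds. Co-cultivate for three days at 23 °C in the dark. Try for three replicates of 50 explants per condition, and leave an extra set uninfected to measure each line's loss.
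3. Spread the inoculated explants across your partner's preferred NAA level and several higher levels, all with the same cytokinin. Choose the service medium from these plates. Include silver nitrate and an antibiotic that controls Agrobacterium, and grow about ten explants per plate at 25 °C on a 14-hour photoperiod.
4. Rely on red colour to find positives. Kanamycin or hygromycin would sacrifice more regeneration.
5. After 25–30 days, calculate total shoots per explant and red shoots per explant. Root and genotype the red shoots, noting their origin so that you do not sell one event as several.

Choose the line and conditions that give the most confirmed independent plants per explant. Your unit cost is the cost of a run under those conditions divided by its independent plants.

Do not build the tenoxicam gain into your price in advance. It rests on little evidence, describes total shoots, and may differ among your inbreds. The handling conditions are also only starting values, so quote from your own yields.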